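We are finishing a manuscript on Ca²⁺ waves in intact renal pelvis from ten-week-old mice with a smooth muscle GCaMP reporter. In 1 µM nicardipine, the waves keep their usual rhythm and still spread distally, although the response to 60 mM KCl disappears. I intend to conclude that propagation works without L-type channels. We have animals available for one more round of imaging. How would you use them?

Spend them on comparing blockers, and hold that conclusion for now. Isradipine at the same concentration may well remove your visible waves. Cav1.3 is expressed in this tissue and resists dihydropyridines more than Cav1.2 does, so nicardipine may have left L-type current running. Your KCl control cannot exclude this, because depolarisation makes the drug more effective. Isradipine alone would also be inconclusive, as it inhibits T-type channels too.

Split the mice among nicardipine, isradipine, the T-type blocker TTA-A2 and time-matched vehicle, starting with three apiece to estimate the numbers needed. Cover 1 nM to 10 µM in tenfold increases, imaging for five minutes after each ten-minute incubation. Measure proximal and distal frequency and amplitude, along with wall movement. From space-time maps, calculate 100 × each wave's distance / that recording's longest distance, then average by mouse.

Submicromolar inhibition by both dihydropyridines would point to L-type dependence. If only isradipine inhibits, describe the waves as isradipine-sensitive and present Cav1.3 and T-type block as untested explanations. A TTA-A2 effect would add evidence for T-type involvement while leaving isradipine's target unresolved.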